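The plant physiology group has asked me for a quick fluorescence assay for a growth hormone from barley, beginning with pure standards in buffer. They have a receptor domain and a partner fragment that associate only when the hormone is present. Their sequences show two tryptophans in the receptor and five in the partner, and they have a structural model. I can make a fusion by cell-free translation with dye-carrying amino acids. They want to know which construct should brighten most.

My instinct is to put the receptor first, since it recognizes the hormone. But the brightening comes from tryptophans quenching the dye by contact and then partly letting go on binding, so I should choose the dye's neighbour by its tryptophans. The partner goes first, provided the model shows that some of its five are accessible.

I will put one amber codon in a short N-terminal tag, followed by about eight flexible residues, the partner, about fifteen flexible residues, the receptor and a C-terminal purification tag. ATTO520 is my first dye.

I will leave the linker unlabelled. A second dye helps some antibody sensors, but these two could stay mutually quenched with hormone bound, and quenching that persists gives me no response.

These preferences come from a rapamycin-binding pair and may not carry over to barley proteins, so I will also make the reverse order. For each, I will divide fluorescence at saturating hormone by fluorescence without it, check a solvent control, and titrate the better construct to confirm saturable binding.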